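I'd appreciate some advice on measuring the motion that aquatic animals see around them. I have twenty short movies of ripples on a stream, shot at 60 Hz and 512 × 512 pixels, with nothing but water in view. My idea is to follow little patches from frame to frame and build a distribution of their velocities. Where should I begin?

Begin with much bigger patches: run a Kanade-Lucas-Tomasi tracker at 129 × 129 pixels with a single pyramid level. Even the standard 31-pixel patch can skip to a similar-looking ripple, adding false tails to your distribution. Pooling many ripples and searching nearby discourages this, at the cost of fine detail. Loosen the forward-backward threshold to about 8 pixels too, or you may lose most trajectories. These values have had little testing, so compare track overlays at 31, 65 and 129 pixels, going smaller only if skips remain as scarce.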